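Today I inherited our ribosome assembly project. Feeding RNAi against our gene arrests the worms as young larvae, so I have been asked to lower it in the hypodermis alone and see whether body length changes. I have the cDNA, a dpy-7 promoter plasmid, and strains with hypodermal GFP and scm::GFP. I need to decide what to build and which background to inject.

My instinct is to use a transport mutant, since worm RNAi is systemic, but that may waste a cross. A hypodermal hairpin can silence strongly without visibly dimming the seam. I will inject an ordinary background with an intron-spaced hairpin and expect local knockdown. My promoter must be dpy-7syn1, because native dpy-7 is weakly active in dividing seam cells. Sparing has only qualitative support, and other labs see spread from other tissues. I will therefore try a GFP hairpin against both reporters first, setting each tissue's exposure on non-carrier siblings.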